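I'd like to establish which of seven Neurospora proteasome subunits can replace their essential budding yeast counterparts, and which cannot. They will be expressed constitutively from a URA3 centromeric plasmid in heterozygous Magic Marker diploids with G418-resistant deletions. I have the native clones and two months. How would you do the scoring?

The demanding word is "cannot". Whenever survivors are selected in bulk, a few struggling ones may be lost among colonies that would have appeared anyway. Your strains invite just that approach, and a subunit that fits imperfectly could be declared incompatible.

Magic Marker plating can leave roughly a third of real rescues undetected, including partial ones, probably owing partly to background. Even a native gene can be missed, and one that works doesn't validate its neighbour's negative. Findings elsewhere are inconsistent, so check in your own strains.

Plate each construct beside empty vector and the native clone, and accept a clear, plasmid-dependent excess. Dissect all the others, with both controls, onto nonselective medium. Twenty tetrads is a start, and about fifteen plasmid-bearing wild-type spores is enough. After a week, replica-plate onto G418, uracil-free medium and 5-FOA. Spores that repeatedly grow on the first two only are rescued, even if tiny or merely the third in their tetrad. Write "partial" if they are consistently smaller than native-rescued spores, and reserve "cannot" for constructs yielding none while both controls behave.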